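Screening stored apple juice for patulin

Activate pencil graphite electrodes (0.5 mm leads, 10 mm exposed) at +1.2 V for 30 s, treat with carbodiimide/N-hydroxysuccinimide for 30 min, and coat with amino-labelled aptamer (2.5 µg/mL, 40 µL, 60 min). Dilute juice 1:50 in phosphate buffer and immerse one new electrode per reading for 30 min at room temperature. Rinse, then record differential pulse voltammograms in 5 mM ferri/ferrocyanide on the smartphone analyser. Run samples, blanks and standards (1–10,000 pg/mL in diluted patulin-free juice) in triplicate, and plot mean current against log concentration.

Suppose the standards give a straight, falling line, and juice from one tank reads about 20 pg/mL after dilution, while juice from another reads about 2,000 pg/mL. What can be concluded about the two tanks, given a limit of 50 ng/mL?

I first need to undo the fiftyfold dilution. The readings correspond to about 1 ng/mL and 100 ng/mL in the original juices, and the limit corresponds to 1,000 pg/mL on the calibration line. Both readings fall within the standards, with the first about 1.7 log units below the limit and the second about 0.3 above it.

Since each reading uses a new electrode, I wonder whether differences in exposed area or aptamer coverage could explain them. The standards also used separate electrodes, so their straight, falling line suggests that concentration dominates that variation. As a rough illustration, if current falls by 15% of the blank per decade and triplicate means are uncertain by 2–3% of the blank, concentrations are uncertain by a factor of about 1.5. That cannot approach the fiftyfold error needed to fail the first tank. It matters more for the second, although a twofold overestimate remains the less likely explanation. Running standards alongside the samples also covers shifts between preparation days.

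I also consider whether juice components could foul the graphite and imitate patulin. The juice is diluted fiftyfold and the standards contain diluted patulin-free juice, so the shared background is already in the calibration. One tank would have to differ appreciably from that reference juice, and nothing here suggests that it does.

I conclude that the first tank, at about 1 ng/mL, is comfortably below the limit and passes the screen. The second, at about 100 ng/mL, is roughly twice the limit and screens positive. I would hold that tank and confirm its concentration by HPLC or LC-MS, as is usual before formal rejection, expecting it to exceed 50 ng/mL.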